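Dear student,

It is easy to accuse an antibody of breaking its target. Under the electron microscope, certain antibody fragments appear only on loose subunits of HIV's envelope protein. Yet they probably just cannot bind the closed assembly, where neighbouring subunits cover their site.

Likewise, clumps of the protein huntingtin can stain as hollow rings until a second antibody fills them. The first one's site is probably less available inside, for unknown reasons. Both times, a failure to bind gets mistaken for something missing. Now to your project.

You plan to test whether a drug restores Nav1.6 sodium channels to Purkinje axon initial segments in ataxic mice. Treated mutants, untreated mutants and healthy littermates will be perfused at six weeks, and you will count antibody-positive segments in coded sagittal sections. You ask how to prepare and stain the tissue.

Your count also equates unbound with absent, so anything obstructing the site will lower it. Where those proteins have their neighbours, yours would have paraformaldehyde crosslinks, which probably conceal it. Groups can suffer unequally, and you might spend months treating a deficit that was never there.

Such a mutant deficit can disappear with glyoxal fixation and a better antibody, though their separate contributions are unknown. Perfuse with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight. Find segments by staining Kv1.2 in the pinceau, the basket cell terminals around them, since ankyrin-G crowds the granule layer. Pilot antibodies until nearly all healthy segments are positive. If your deficit rests on paraformaldehyde alone, restain untreated mutants this way before saying that they even have less channel.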